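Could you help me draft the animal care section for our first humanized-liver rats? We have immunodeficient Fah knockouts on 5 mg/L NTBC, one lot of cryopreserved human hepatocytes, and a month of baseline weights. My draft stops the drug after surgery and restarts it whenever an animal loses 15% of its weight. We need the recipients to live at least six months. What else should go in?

Body weight in Fah-deficient rats does not reliably follow ALT and AST, so a liver can be failing before your threshold is reached. Off NTBC, these animals typically last only a week or two. Tightening the threshold leaves you relying on the same poor signal, so replace it with fixed rescue dates.

Give retrorsine, 30 mg/kg intraperitoneally, two weeks before transplantation to block host hepatocyte division. One week before, begin alternating **7 days of 0.2 mg/L NTBC with 4 days of 5 mg/L**. Infuse 2.5 million cells through the portal vein and keep alternating throughout the experiment.

The time limit matters even with some drug in the water. Continuous 0.2 mg/L is lethal within weeks, and nine-day phases can cost about half your animals. Weight loss or illness can justify earlier rescue or euthanasia, but looking healthy never justifies a delay.

These settings rest on limited evidence, so first check survival, enzymes, and fibrosis over repeated cycles in a few untransplanted rats. In recipients, follow serum human albumin.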